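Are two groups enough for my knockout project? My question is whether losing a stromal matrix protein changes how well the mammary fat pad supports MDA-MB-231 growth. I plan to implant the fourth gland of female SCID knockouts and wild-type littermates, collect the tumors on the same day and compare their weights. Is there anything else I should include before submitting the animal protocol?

Your two groups are enough. Extra groups become necessary when someone asks whether a host trait affects breast xenograft growth in general. With your cell line, Rag1-null strain differences appear under the flank skin but are not detected in the fat pad, and integrin α11 loss has the opposite pattern. A broad claim about the host therefore needs both locations.

You are asking specifically how well the mammary fat pad supports growth. Flank tissue cannot stand in for it, and no flank result would change your answer.

Choose the group size from the smallest weight difference you care about. Use age-matched animals, the same batch of cells, and identical implantation and pain control, mixing the genotypes through the injection session. At the endpoint, have someone unaware of genotype confirm that each tumor is in the gland, then dissect and weigh it. Report the knockout-to-wild-type weight ratio and its confidence interval as the effect on growth in the mammary fat pad.

Submit the protocol with the two groups you have planned.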